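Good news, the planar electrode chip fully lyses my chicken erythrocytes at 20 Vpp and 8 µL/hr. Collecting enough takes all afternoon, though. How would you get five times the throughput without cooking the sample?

If it is cell material you need, I would first load five times as many cells per microlitre and keep 20 Vpp and 8 µL/hr. That adds essentially no heat, and usually works if your suspension is dilute, around 1% packed cell volume or less. Chicken erythrocytes are nucleated, so watch for clogging from released DNA. DNase I with magnesium helps if you don't need the DNA.

If you need more volume, try 16, 24 and 40 µL/hr at the same voltage, since you may have exposure time to spare. Faster flow reduces the heat deposited per microlitre, so the risk is incomplete lysis. Flush the outlet volume at each step, then count intact cells against the input, taking care not to score free nuclei as survivors. Doubling the flow with 2.5 times the concentration also gets you there.

Should neither work, run five chips in parallel or use an array five times wider at the same channel height. Both preserve exposure time, but draw more current, so check that you still have 20 Vpp at the pads.

I would raise the voltage last, because heating scales with its square. Whichever route you take, mount the chip on an aluminium block and collect on ice. Resuspend the feed regularly too, as these cells settle considerably over a long run.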